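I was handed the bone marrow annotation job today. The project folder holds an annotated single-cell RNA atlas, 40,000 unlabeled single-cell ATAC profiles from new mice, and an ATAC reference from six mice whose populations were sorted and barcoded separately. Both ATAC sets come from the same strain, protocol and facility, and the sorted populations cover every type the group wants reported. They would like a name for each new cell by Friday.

Most people would start by training a classifier on the labeled ATAC reference and applying it to the new cells. Is there any reason for me not to?

I would hesitate if the labels existed only on RNA cells. Adding an RNA-label loss to a joint RNA–ATAC embedding usually does nothing for transfer and can damage it, particularly in GLUE, perhaps because chromatin does not follow the distinctions being sharpened. In that case I would integrate without labels and use nearest neighbors afterward.

Here, though, the sorted labels belong to ATAC profiles made the same way as my query. The loss will reward exactly the distinctions I need, in the measurement I will predict from. Ordinary supervised learning fits, so I will go ahead.

1. I will count both ATAC sets over one peak list and apply the same quality and doublet filters.

2. I will fit TF-IDF weighting and a truncated singular value decomposition on the training cells, dropping any component that mainly tracks depth. All other cells will be projected through that fixed transformation.

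3. I will train multinomial logistic regression with cross-entropy on the sort labels, weighting classes so that rare progenitors count.

4. I will choose the penalty by leaving out one mouse at a time among four reference mice, refitting the preprocessing in each fold. The other two mice will provide the final test, using mean per-type recall and a confusion matrix.

5. If that looks adequate, I will refit on all six and predict the new cells. Those with low scores, or lying far from every reference population, will stay unassigned.

6. I will inspect accessibility at known marker loci in each predicted group and look for batch shifts.

The RNA atlas can help me choose those markers. I do not need to embed it with the ATAC cells to finish this job.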